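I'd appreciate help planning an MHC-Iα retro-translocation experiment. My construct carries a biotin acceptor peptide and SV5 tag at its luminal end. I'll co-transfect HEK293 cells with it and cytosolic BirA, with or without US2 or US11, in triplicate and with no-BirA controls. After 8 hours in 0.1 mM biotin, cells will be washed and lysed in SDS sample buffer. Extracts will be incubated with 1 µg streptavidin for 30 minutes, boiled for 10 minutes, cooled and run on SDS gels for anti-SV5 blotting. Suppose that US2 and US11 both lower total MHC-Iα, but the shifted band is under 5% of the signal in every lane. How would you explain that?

I'll follow one heavy chain through the experiment. While its tag is in the ER lumen, BirA cannot reach it. Once US2 or US11 sends it into the cytosol, it can be biotinylated, but the proteasome may destroy it within minutes. That could keep the labelled pool small. Still, the surviving population is being depleted too, so fast degradation doesn't guarantee a share below 5%.

Could my chain escape labelling, or fail to find streptavidin? BirA acts efficiently on an exposed acceptor peptide, and 0.1 mM biotin is ample. One microgram of streptavidin offers roughly 70 pmol of sites, far more than the likely amount of tagged protein. Just 1 µL of carried-over medium contains 100 pmol of biotin, so washing must be thorough, but with good washes I'd expect only modest losses here.

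Now my biotinylated chain sits in sample buffer and binds streptavidin, which stays folded in SDS at room temperature. After 30 minutes it is in exactly the state I want to measure. Then it is boiled for ten minutes. Although biotin stabilises streptavidin, prolonged boiling in SDS largely unfolds the tetramer and releases its cargo, and cooling in detergent won't rebuild it. My chain still carries biotin, but runs alongside the unlabelled chains. This can erase nearly the whole shift, and the no-BirA controls would look just as expected.

So my likeliest explanation is that boiling destroyed the complexes. The fall in total MHC-Iα fits working US2 and US11, while the missing shift says little about retro-translocation. I'd boil the lysates first, cool them, add streptavidin for 30 minutes and load without reheating. I'd compare both orders on one extract, including a cytosolic tagged protein that should shift almost completely. If that control shifts but MHC-Iα still barely does, I'd add MG132 for the last few hours to preserve the cytosolic intermediate.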